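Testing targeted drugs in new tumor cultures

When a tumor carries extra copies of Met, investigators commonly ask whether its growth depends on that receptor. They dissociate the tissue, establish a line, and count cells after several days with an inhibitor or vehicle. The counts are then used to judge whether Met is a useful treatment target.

Include Met's ligand, hepatocyte growth factor (HGF), from the first plating, starting at 250 ng/mL. Amplified receptors may still require the ligand that stroma once supplied, even in medium containing serum, EGF and insulin. Deprived cells may barely divide, leaving an effective inhibitor little growth to suppress. Run drug and vehicle both with and without HGF, compare within each medium, and never conclude resistance from a comparison whose control failed to grow. Because the evidence is limited and laboratories disagree, check the requirement in a parallel unsupplemented culture.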